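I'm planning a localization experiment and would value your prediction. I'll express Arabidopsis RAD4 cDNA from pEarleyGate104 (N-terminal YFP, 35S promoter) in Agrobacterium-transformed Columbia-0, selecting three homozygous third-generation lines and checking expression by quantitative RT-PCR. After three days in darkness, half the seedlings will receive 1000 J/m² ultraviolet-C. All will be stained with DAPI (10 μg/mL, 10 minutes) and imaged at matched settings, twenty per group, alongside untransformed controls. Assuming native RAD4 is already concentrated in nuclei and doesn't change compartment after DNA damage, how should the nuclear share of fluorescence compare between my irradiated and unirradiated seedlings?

Your images will follow the fusion, so one question is whether N-terminal YFP impairs RAD4 folding or its binding to partners or damaged DNA. That could compromise repair, but to change this comparison it would have to create a UV-dependent movement that native RAD4 lacks. This is unlikely, since nuclear import generally depends on short signals that tolerate a tag, and any constant mislocalization would affect both groups. Likewise, 35S overexpression might add cytoplasmic signal, but it would do so equally within each line.

Ultraviolet-C could also bleach some YFP or raise autofluorescence through injury. Bleaching at this dose should be modest and similar in both compartments, so it largely cancels in a nuclear fraction. Autofluorescence would have to rival the YFP signal to matter much, which is unlikely in well-expressing etiolated seedlings imaged promptly, and your untransformed controls will show the background.

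I expect essentially the same nuclear share in irradiated and unirradiated seedlings, with YFP concentrated in DAPI-stained nuclei in both. Compare the treatments within each line after background subtraction. RAD4 can engage lesions within the nucleus without altering that share, so an unchanged value is fully compatible with a normal damage response.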